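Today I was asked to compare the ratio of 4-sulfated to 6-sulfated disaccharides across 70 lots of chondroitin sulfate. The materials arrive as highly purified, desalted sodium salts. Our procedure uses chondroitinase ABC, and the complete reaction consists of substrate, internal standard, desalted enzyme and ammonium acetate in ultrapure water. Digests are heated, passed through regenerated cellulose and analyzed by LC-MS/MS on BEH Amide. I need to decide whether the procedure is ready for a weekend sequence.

These ratios arise when the enzyme cuts the chains into disaccharides and the column separates two isomers of equal mass. Their areas are only trustworthy while the peaks remain distinct, so I should consider what repeated injections will carry onto the column.

The concern I remember involves digests containing calcium, whether from buffer or from a specimen such as urine. Limited evidence suggests that these quickly degrade BEH Amide separation. In that setting I would add EDTA to 2.5 mM after digestion, even with a heat stop.

Reading the ingredients again, I find no source of calcium. The buffer is ammonium acetate, the substrate is a purified sodium salt, and chondroitinase ABC works without added calcium. EDTA has no established benefit for such a preparation, and our filter material is already suitable.

I will run the procedure as written, heating, filtering and diluting with acetonitrile. The usual blanks and pooled control will go through the sequence, and I will report each lot's ratio from the calibrated peak areas.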